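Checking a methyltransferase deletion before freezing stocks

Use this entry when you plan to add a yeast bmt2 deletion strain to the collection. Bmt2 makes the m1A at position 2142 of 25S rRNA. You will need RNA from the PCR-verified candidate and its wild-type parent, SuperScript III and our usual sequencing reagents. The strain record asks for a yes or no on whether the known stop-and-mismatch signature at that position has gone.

1. Compare position 2142 in the candidate with that same position in the parent, preparing the libraries side by side. Both 25S m1A sites give a visible signature that disappears when the corresponding enzyme is deleted, so this comparison answers the question directly.

2. In each library, divide the reads that stop or mismatch at 2142 by all those arriving there. Using a fraction allows for differences in depth.

3. Accept a modest signal in the parent. With SuperScript III, 2142 reads much weaker than the equally methylated 645. This causes errors when someone infers relative methylation from the two signals, but the record asks only whether one signature is lost, which needs no calibration or mass spectrometry.

4. Look at 645 in both strains. A different enzyme methylates it, so its signature should remain and shows that the library can reveal m1A.

5. If the 2142 signature is visible in the parent and falls to background in the candidate, enter "yes" and freeze the strain.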